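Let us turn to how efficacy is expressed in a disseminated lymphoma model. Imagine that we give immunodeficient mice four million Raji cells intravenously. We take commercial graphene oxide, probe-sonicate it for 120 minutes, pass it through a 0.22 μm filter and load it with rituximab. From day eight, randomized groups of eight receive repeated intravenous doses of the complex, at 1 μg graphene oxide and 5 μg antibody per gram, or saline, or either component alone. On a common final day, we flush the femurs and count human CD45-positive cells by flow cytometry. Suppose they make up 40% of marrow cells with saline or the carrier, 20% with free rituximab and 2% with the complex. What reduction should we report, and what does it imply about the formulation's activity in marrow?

We should report a 95% reduction in the tumour fraction of femoral marrow relative to saline or carrier, and conclude that the formulation is strongly active against marrow disease, more so than free rituximab at the same dose.

The calculation is (40 − 2)/40, corresponding to a fall of 38 percentage points, or twentyfold. Free rituximab achieves a 50% reduction, and the complex leaves a tumour fraction a further 90% below that. Since the carrier alone does nothing, we cannot explain the advantage as the sum of two independent effects.

We might wonder whether the sheets would aggregate in blood or lodge in the lungs before the treatment could reach the tumour. However, two hours of sonication and a 0.22 μm filter leave mostly submicron material, far smaller than capillaries several micrometres wide, and a protein coating tends to limit aggregation. More decisively, we measured the outcome in the marrow itself. Trapping elsewhere would reduce delivery and weaken the treatment, yet the complex left a tenth of the tumour fraction seen with free antibody. Whatever was lost along the way did not prevent its effect.

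The groups were randomized and sampled on the same day, so we can compare them directly, giving the spread among the eight mice alongside each mean. Our result is that the complex lowered marrow lymphoma burden by 95% against controls and by 90% against free rituximab.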